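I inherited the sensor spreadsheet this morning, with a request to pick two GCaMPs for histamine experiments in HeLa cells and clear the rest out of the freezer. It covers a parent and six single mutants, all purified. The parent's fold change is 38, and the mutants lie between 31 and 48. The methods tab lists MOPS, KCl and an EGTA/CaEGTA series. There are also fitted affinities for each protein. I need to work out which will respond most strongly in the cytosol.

My first impulse is to sort the column, but I see no magnesium in that recipe. Cytosol has around 0.5–1 mM free Mg²⁺, which binds calmodulin and can make the calcium-free state several times brighter while the saturated state stays put. I can't assume a shared error, since one substitution can change that sensitivity greatly. The mutant at 31 could beat the one at 48, and adjusting these numbers for resting calcium would never reveal it. All seven stay in the freezer.

First, I'll measure each at the same concentration in four solutions: zero calcium and saturating calcium, each with no magnesium and with 1 mM free Mg²⁺. I'll calculate the additions allowing for EGTA and set the pH to 7.2.

Then I'll rank on R = Fsaturated/Fcalcium-free in magnesium. I'll also calculate M, the calcium-free reading with magnesium over that without. If only the baseline moves, R should equal the magnesium-free ratio divided by M. An M of 3 would turn 48 into 16, which dwarfs the spreadsheet's whole spread. Repeats at 0.5 and 2 mM will tell me whether the order is stable.

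The affinities need redoing as well, because magnesium can compete with calcium. I'll fit Kd and the Hill coefficient n with it present, and measure decay rates that way too. For resting calcium c, I'll use θ = cⁿ/(Kdⁿ + cⁿ) and predict maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1. I'll treat those predictions as relative, since cells may deliver half of R − 1 or less.

I also want saturated brightness in its own column, in case the winner is too dim to image.

Finally, I'll compare the leaders and parent in HeLa cells with histamine and ionomycin, looking for plateaus or non-exponential decays that suggest saturation. The magnesium evidence covers only a few related sensors, and advantages vary with cell type, so those recordings will decide my two picks.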